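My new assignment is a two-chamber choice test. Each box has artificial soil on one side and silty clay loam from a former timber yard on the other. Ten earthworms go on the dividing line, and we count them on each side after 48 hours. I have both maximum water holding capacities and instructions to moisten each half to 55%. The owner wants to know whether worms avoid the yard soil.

Two soils at the same fraction of holding capacity can differ enormously in how tightly they hold water. At 55%, artificial soil should be near −40 hPa, while a silty clay loam may be beyond −1,000 hPa. My worms could cross the box simply to stay hydrated, and I would blame contamination.

Both halves therefore need equal suction, around pF 1.6. I'll run packed, saturated triplicates through the suction table and pressure plate, covering pF 0 to at least 2.5, and fit their retention curves. Then I'll find the artificial soil's suction at 55% and read off the yard soil's water content at that value. If the plate is unavailable, I'll begin at 75% of capacity and adjust by tensiometer. I'll add the last water after filling, since working this soil wet would compact it.

A spare box without animals will show whether the halves still agree at 48 hours. Even then, texture, organic matter or pH could drive a preference, so avoidance alone won't prove that the yard is polluted.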